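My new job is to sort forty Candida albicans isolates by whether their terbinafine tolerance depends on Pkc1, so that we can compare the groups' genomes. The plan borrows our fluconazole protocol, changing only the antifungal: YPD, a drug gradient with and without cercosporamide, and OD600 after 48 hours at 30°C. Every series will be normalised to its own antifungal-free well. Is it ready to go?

The isolates won't all reach the same density, but normalising each series already allows for that.

"Changing only the antifungal" is the part I trust least. In a two-compound assay, replacing either compound creates a new mixture. The probe may now hinder the drug as well as blocking its own target, and a growth reading gives only the net effect. Selectivity among enzymes is no protection against this.

Here the probe is cercosporamide and the newcomer is terbinafine. Since both antifungals block ergosterol synthesis, I could never have deduced that this pairing would be the bad one. But cercosporamide can miss the terbinafine sensitisation that genetic impairment of Pkc1 reveals, and it's reported to rescue hypersensitive mutants. The compounds may interact in an inactivating way, though nobody has shown it. I don't know how many isolates would be affected, but each would be wrongly filed as Pkc1-independent, and we'd be searching genomes to explain an artefact.

I'll rewrite the protocol around staurosporine. Each isolate gets a twofold titration, about 5 to 1,000 ng/mL, to find the highest dose sparing around 90% of growth. I won't borrow the 300–500 ng/mL used with fluconazole, since 37.5 ng/mL can suffice with terbinafine. Then I'll compare the terbinafine concentrations giving 80% inhibition, with and without it. Positives stay provisional until confirmed genetically, because staurosporine inhibits many kinases. Before filing any isolate as negative, I'll check that the inhibitor enhances micafungin and doesn't improve growth at inhibitory terbinafine doses.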